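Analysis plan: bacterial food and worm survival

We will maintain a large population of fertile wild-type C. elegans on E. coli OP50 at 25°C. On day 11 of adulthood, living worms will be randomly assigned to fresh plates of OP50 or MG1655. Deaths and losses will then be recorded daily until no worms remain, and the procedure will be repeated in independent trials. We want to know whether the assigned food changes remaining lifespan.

**Choice of test.** The logrank test can miss a diet effect when foods mainly change mortality before about day 10 and the survival curves later converge. That pattern calls for an early-weighted Wilcoxon test. Our worms share one food until day 11, so the assigned diets cannot affect deaths in that window. We will use the ordinary logrank test as primary.

**Procedure.**

1. We will record each worm's trial, food and days from assignment to death. Worms that are lost will be censored when last seen alive. Those dying before assignment will not enter the analysis.

2. At each death time, we will obtain observed minus expected deaths on MG1655, O−E, and its variance, V. The statistic is Z = Σ(O−E)/√(ΣV). In R's survival package, the test stratified by trial is `survdiff(Surv(days_after, dead) ~ food + strata(trial), data = worms, rho = 0)`.

3. We will use a two-sided threshold of 0.05. With only one comparison, no multiplicity correction is needed.

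4. We will report the difference in Kaplan-Meier mean remaining lifespan with its 95% confidence interval, and the age by which 75% of each assigned group has died. If the test is nonsignificant, that interval will show how large an effect remains plausible.

5. We will calculate daily mortality as −ln(1 − deaths/number at risk), average it across trials, and plot it against age on a log scale. Roughly parallel lines would indicate proportional hazards. This plot will describe the timing of any effect, and we will keep the primary test whatever it shows.

**Scope.** Our conclusion will apply to a change of food in worms that have already reached day 11. It will not establish whether the foods are interchangeable when given throughout life.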